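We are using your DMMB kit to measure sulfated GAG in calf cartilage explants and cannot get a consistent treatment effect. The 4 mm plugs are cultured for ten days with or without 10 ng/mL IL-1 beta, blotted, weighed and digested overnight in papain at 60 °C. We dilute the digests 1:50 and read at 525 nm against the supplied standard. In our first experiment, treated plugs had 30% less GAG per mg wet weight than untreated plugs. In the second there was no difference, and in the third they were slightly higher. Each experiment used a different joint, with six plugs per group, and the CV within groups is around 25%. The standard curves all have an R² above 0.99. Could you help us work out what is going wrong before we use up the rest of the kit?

The likeliest problem is that variation between plugs is hiding a modest effect. With a 25% CV and six per group, you would detect a true 30% loss only about half the time. I would work through these in order:

1. Correct for starting GAG, which varies with site and depth. If you saved the medium, assay it against standards made in medium and calculate percentage release as medium GAG divided by medium plus plug GAG. Next time, pair adjacent plugs, trim to equal thickness and keep every medium change.

2. Check the stimulus. If release is no higher with treatment, try fresh IL-1 beta, stored in single-use aliquots with carrier protein and replenished every two to three days in serum-free medium. Bovine cartilage often responds better to IL-1 alpha, so 10 ng/mL of that is a good fallback.

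3. Check the dilution, which a good R² doesn't validate. A 30 mg plug digested in 1 mL could still give around 30 µg/mL at 1:50, near the top of many DMMB curves. Run two digests at 1:50, 1:100 and 1:200, reading immediately. The corrected concentrations should agree, and if they rise with dilution, rerun your stored digests more dilute.

To conserve the kit, do the dilution check first, then test medium from a few plugs, pooled across days for each plug.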